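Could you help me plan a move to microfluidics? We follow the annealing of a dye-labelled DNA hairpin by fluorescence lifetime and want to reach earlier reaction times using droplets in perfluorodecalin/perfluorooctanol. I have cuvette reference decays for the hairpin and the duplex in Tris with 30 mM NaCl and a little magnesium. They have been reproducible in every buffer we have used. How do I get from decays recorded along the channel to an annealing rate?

A rate fitted straight from those references could count a droplet artefact as annealing. At low salt, this carrier can alter the hairpin's decay even though salt makes no difference in a cuvette. The interface is implicated, but the mechanism is unsettled.

Change the buffer first. Use 1 µM hairpin in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, and feed that buffer through every aqueous inlet.

Next, record hairpin and finished duplex in both formats, and compare each lifetime and amplitude. The 150 mM figure rests on a single probe and carrier, so this comparison has the final say. If a gap remains, increase salt in both formats. Should that fail, try a surfactant that passivates better and compare again. Also confirm that equilibrated samples look the same all along the channel.

Then mix the reactants and fit F = (1−α)F_start + αF_product, convolved with the instrument response, fixing the new references with amplitudes summing to one. Obtain the rate from the product fraction α against time, which is distance divided by measured droplet speed.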